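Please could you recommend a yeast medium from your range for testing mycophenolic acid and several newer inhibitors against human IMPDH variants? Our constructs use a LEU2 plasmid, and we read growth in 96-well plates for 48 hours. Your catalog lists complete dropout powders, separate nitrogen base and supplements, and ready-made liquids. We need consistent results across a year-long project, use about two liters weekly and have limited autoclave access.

The best fit is a complete synthetic dropout powder without leucine, sterilized by filtration. It maintains plasmid selection, needs no autoclave and lets you use one lot all year.

1. Order enough for about 130 liters from a single lot, allowing for repeats. Choose several small containers, since the powder absorbs moisture.

2. Check the formulation. Each liter should provide 6.7 g nitrogen base including ammonium sulfate, the leucine dropout supplement and 20 g glucose, which may need adding separately. Avoid guanine and yeast extract, because guanine salvage bypasses IMPDH.

3. Prepare two liters weekly, adjust to a consistent pH, such as 5.5, and pass through a 0.2 µm PES filter. Store at 4°C in the dark.

4. Include a mycophenolic acid reference curve on each plate to track drift, and keep solvent constant. Rescue with added guanine is a useful check that new inhibitors act on target.

Separate base and supplements are better if you need to vary adenine, or use galactose induction and the complete powder contains glucose. Ready-made liquid suits labs without filtration equipment, but costs more and may expire before the year ends.

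Before ordering in bulk, test a small pack with your strain over the full 48 hours.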